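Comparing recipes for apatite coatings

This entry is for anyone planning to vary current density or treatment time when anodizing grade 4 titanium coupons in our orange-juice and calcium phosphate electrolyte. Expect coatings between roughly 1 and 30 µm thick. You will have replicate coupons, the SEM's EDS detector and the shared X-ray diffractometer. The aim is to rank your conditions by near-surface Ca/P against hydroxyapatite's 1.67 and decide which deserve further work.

Base the ranking on polished cross-sections. Spectra taken looking down on these coatings can give Ca/P several tenths higher, including on thick layers. The top-down value nearest 1.67 may belong to a coating without detectable hydroxyapatite, while the mostly hydroxyapatite one gets discarded for reading high.

1. Measure a flat hydroxyapatite standard, and recalibrate if it is far from 1.67. Calibration errors would otherwise carry into every ratio.

2. Record thin-film X-ray diffraction (XRD) patterns and several top-down spectra at 12 kV. Do this now, as sectioning destroys the coupon.

3. Cut coupons from every condition and mount them in conductive epoxy to limit charging. Wet grind at 220 grit, then polish with 9 µm diamond and 0.02 µm colloidal silica to obtain a flat face.

4. Make three line scans across each coating at 12 kV and 5,000–10,000×. Repeats reveal the scatter, and matching the voltage keeps the views comparable.

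5. Calculate atomic Ca/P near the surface. On thick coatings, use three points per micrometer over the outermost 2 µm. On coatings around 1 µm, use ten per micrometer over the outermost 0.5 µm, remembering that the beam reaches beyond so narrow a band.

6. Report both views. Whether the gap reflects mixed sampling depths or calcium-rich residue removed by polishing is unresolved. If it is residue, sections omit real surface calcium.

7. Assign phases from XRD. Section ratios agree with it better overall, but their absolute accuracy is unproven, and mixtures containing hydroxyapatite can read low.

8. Skip future sectioning only for recipes whose two views agree within scatter. Check your top-down favorite and every high reader individually, because agreement on one coating does not clear another.

9. Advance the conditions that rank best in section and show hydroxyapatite by XRD.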